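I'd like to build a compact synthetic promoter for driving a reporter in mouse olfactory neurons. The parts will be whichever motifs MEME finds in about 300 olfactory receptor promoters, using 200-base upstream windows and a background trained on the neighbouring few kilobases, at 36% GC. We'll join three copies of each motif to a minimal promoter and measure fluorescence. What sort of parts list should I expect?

Your parts will be chosen by how surprising they look against a reference with the same skew as the material you're searching. Whenever a real signal shares that skew, the reference predicts plenty of it by chance. A modest excess then can't survive a search that considers an enormous number of possible patterns.

Here the reference is AT-rich flanking DNA, and the vulnerable signals are short AT-rich sites. Expect the dominant GC-rich motif, but expect to miss the homeodomain sites, which are real yet only about one and a half times as common as chance predicts. You would leave them out of the construct, and might blame weak fluorescence on spacing or copy number.

Let the background vary while you search, and account for composition once you have candidates. Run MEME twice with otherwise identical settings, using your local model and one built from all mouse promoters, which are about 50% GC. The second can recover the homeodomain motif. Pool both lists, since a generic background can also lose motifs or promote artifacts.

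Then test each candidate for enrichment over 10,000 dinucleotide-preserving shuffles, for an excess over the adjacent 200 bases upstream, and for greater conservation than other promoter bases. Correct for the number of motifs, and build first with those that pass all three.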